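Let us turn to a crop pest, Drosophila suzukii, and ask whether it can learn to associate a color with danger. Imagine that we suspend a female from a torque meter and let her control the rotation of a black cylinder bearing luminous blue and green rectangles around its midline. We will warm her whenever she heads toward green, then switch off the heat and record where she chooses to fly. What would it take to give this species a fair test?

Above all, it takes attention to how high those rectangles are. The midline seems the natural place, but in Drosophila melanogaster, color bars on black give almost no memory at eye level or 20° below it. Lift them about 20° above eye level and memory is at its best. Certain parts of the eye perhaps command more attention during learning.

You might expect your controls to warn you. Yet spontaneous pattern discrimination does not obviously vary with height, and flies trained on low color bars still keep out of the heat. You would watch an animal perform nicely, see her preference disappear in the test, and write that she cannot remember.

Now, that angle belongs to young females of a single wild-type strain looking at backlit prints. Our pest could have a different best height, so we let her tell us.

First, prepare bars 40° wide and 20° high, in two otherwise identical displays. Center them at 0° in one and at +20° in the other.

Second, level the heads. Position on the eye contributes to the effect, and in melanogaster a head tipped up by 20° weakens memory for properly placed bars. Put each mounted fly under an eyepiece with a scale, orient the clamp as it will be in the simulator, and set her pitch to 0°.

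Third, alternate animals between the displays, train them alike, and compare their color preferences after the heat is off.

Fourth, if both groups come up empty, work from −20° to +30° at 10° intervals, giving each height its own animals.

Fifth, take whichever height looks best and repeat the experiment there with flies that have never been trained.

So for our suzukii, we will build two cylinders, and our first experiment will set the raised rectangles against the midline ones.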